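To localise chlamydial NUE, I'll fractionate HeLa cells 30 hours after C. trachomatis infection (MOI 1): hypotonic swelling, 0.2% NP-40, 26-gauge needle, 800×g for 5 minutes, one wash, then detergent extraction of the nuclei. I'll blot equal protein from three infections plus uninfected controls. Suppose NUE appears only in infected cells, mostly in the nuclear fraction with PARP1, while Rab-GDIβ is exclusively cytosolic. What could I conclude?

If I follow an unsecreted NUE molecule, it starts inside a bacterium in an inclusion beside the nucleus. Could it ride into the pellet? Rab-GDIβ wouldn't reveal that. However, swelling, NP-40 and the needle should rupture the inclusion and damage many fragile reticulate bodies. The tough elementary bodies are tiny and mostly stay suspended during five minutes at 800×g, and the wash reduces carryover further. Some bacteria will pellet, but explaining a mostly nuclear signal requires substantial retention despite all that disruption, which seems the less likely reading.

Could NUE instead escape broken bacteria and bind chromatin during the waits? It could, but it would be diluted into the lysate and have only minutes to accumulate, against hours for protein secreted in the living cell. I'd keep those steps cold and brief.

I would conclude that NUE is enriched in the host nuclear fraction at 30 hours, supporting secretion and nuclear targeting. Reprobing for a nonsecreted chlamydial protein such as EF-Tu would measure the carryover. Because loading is by equal protein, the blot shows enrichment rather than the percentage of all NUE that is nuclear.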